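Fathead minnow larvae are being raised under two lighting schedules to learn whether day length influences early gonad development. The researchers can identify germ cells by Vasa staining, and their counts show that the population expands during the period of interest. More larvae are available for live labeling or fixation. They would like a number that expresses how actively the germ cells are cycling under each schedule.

Proliferation images arise when cells pass through a particular phase, acquire a marker and become bright enough to score. Approximately:

Observed fraction = fraction in the scored window × chance of being marked × chance of detection.

**The marking term matters most.** With EdU immersion, it depends on delivery and incorporation, which need not be equal across cell types. Multiplying germ cells in zebrafish larvae can remain blank beside well-labeled soma, so somatic signal cannot establish this term. The cause is unproven, laboratories disagree, and minnows may differ. Test EdU during your period of rising counts, when a zero would expose failure.

**An endogenous mark removes the need for uptake.** Use phospho-histone H3 (pHH3), starting from the zebrafish recipe. Fix in 4% paraformaldehyde overnight at 4°C and store in −20°C methanol for 16 hours or longer. Rehydrate, clear pigment if needed with 3% H2O2 and 0.5% KOH for 10–15 minutes, and permeabilize with proteinase K. Block for an hour in PBS containing 2% BSA, 2% goat serum, 0.1% Triton X-100 and 1% DMSO. Incubate overnight at 4°C with mouse anti-pHH3 and rabbit anti-Vasa.

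**Amplification raises detection.** Reveal pHH3 with an HRP secondary and fluorescent tyramide, Vasa with a 1:500 fluorescent secondary, and DNA with DAPI. Optimize digestion, primary concentration and tyramide time on spare controls beside a no-primary sample. Hold these steady so that detection is similar between groups.

**Including prophase widens the window.** Metaphase and anaphase are brief, so accept signal spread across the nucleus. Section whole gonads optically every 5 µm or less, and tally each cell once. For each gonad, this gives:

Index = 100 × pHH3-positive germ cells / all germ cells.

The window has an unknown duration and may extend into G2. The index therefore compares matched stages, but gives no division rate and cannot be set against somatic EdU values. Verify differences with counts every two days, which may lag, and assess cell loss with TUNEL.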